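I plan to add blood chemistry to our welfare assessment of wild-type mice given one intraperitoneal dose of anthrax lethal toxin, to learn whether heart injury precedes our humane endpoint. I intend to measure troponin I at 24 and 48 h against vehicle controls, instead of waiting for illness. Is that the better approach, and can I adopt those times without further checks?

Yes, bleeding before illness is better. In some mice, cardiac markers are high while the animals seem healthy and can be normal once they sicken, despite heart damage that routine histology may also miss.

The exact times do need checking, because labs disagree on whether troponin falls after 36 h. Run a small pilot at 24 and 48 h, adding 6–8 h if you can, and note when signs begin. If troponin is high early and normal later, adopt the early bleed. If it is raised at 48 h, keep both.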